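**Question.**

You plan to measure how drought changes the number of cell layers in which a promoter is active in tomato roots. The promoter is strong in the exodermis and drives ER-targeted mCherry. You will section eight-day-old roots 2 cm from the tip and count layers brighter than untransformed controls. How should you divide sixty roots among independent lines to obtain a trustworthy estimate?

**Model answer.** The count treats the place where a stable label is found as the place where it was made. Labels that survive release or breakdown go on reporting a source that is absent. Injured mouse nerve terminals, for instance, can still stain after their internal filaments have fragmented, so counting stained terminals overestimates how many are intact.

Here the label could escape from the exodermis and light up silent layers. Stronger exodermal expression under drought might then resemble a wider domain. No allocation of roots removes this bias, since all lines share the construct.

In Arabidopsis roots, ER-targeted mCherry can also yield free mCherry, which passes through plasmodesmata. In tomato this is a suspicion, so I would first spend a few roots from each treatment on thin confocal sections through nuclei, exposed for the dim layers. A network around a dark nucleus supports expression. Filled nuclei and cytoplasm, fading away from the exodermis, indicate probable import. I would then divide the remaining roots evenly among lines and treatments, count only layers with ER signal, and check the boundary by RNA in situ hybridization.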